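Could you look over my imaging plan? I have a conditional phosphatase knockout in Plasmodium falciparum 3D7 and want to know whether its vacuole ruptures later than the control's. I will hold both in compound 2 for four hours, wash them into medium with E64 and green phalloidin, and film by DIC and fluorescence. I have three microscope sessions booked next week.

Leave E64 out of the timed dishes. Besides blocking host rupture, it can roughly double the time to vacuole rupture and poration, and may hide your phenotype even when both lines receive it. Wash into E64-free medium at 37°C, count from washout, and start filming at a fixed time within 4.5 minutes. Choose your window from a 30-minute E64-free pilot. Use E64 separately to ask whether poration occurs. Results differ between labs and evidence for masking is slim, so compare the knockout-minus-control difference with and without it in each session.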